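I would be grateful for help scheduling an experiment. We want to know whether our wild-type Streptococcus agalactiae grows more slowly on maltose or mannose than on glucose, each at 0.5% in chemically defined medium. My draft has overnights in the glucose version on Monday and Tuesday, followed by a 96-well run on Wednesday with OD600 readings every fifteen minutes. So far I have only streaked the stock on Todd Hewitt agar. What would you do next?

Drop both defined-medium overnights. As few as one to three can enrich mutants in fabT, the gene for the fatty acid synthesis repressor, so Wednesday's rates might not belong to your wild type.

1. On Tuesday, start three colonies separately in Todd Hewitt broth.
2. On Wednesday, dilute into fresh Todd Hewitt, grow to an OD600 near 0.4, and save reference pellets.
3. Wash twice in sugar-free defined medium. Inoculate each sugar and a no-sugar control at about 0.05.
4. Skip the first one or two doublings, fit the linear stretch of log OD, and report lag separately. If no steady slope emerges, add a same-day defined-medium step of only two or three doublings.
5. Sequence fabT from the reference pellets and whole endpoint populations on each sugar. At a double peak, the mutant fraction is roughly the mutant height divided by the sum of both heights. Variants below about 15–20% can go unseen.

This selection is documented for just one strain background and recipe. To test yours, sequence triplicate cultures after one and three passages in both media.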